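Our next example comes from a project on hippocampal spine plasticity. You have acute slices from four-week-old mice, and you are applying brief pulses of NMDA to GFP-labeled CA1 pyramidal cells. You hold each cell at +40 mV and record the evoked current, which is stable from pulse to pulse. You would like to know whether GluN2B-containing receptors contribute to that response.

The standard move is to add Ro 25-6981, and its weakness is that it reduces ion flow while still allowing agonist to bind. That matters when you measure NMDA-induced spine shrinkage, which runs on binding and the GluN2B tail and carries on with half the current gone. For that question, you would need a glutamate-site competitor such as conantokin-G.

But look at what you are recording here. It is the current itself, exactly what Ro 25-6981 inhibits, so go ahead and use it.

Collect a steady baseline, wash in a selective concentration, around 1 µM, and keep delivering pulses until the response levels off, because inhibition develops slowly and depends on receptor activation. Watch your series resistance, and run vehicle controls for the same duration to account for rundown. Then calculate one minus the ratio of the final amplitude to the baseline amplitude.

A reduction beyond that in vehicle tells you that GluN2B-containing receptors contribute. It may understate their share, because receptors that also contain GluN2A are only partly inhibited.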